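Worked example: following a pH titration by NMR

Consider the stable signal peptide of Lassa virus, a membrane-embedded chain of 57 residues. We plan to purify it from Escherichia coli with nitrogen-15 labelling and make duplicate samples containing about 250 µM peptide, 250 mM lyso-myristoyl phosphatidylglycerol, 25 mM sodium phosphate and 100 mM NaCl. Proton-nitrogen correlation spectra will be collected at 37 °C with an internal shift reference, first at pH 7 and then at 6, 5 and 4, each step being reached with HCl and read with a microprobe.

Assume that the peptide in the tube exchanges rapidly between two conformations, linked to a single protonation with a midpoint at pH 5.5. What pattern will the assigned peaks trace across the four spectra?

We can start with what rapid exchange does to one amide. It gives a single peak at the population-weighted average of its positions in the two conformations. For one protonation with a midpoint of 5.5, the protonated fraction is 1/(1 + 10^(pH − 5.5)), which gives us about 3% at pH 7, 24% at pH 6, 76% at pH 5 and 97% at pH 4. The same fraction governs the proton and nitrogen shifts, so both coordinates change in proportion.

Could the micelles upset this? Their curvature and packing differ from a bilayer's, and their negative surface can raise an apparent pKa by a unit or more. That would matter if we carried the result over to a viral membrane. Here, however, the two states and the midpoint are specified for the peptide in the tube, so the detergent's influence is already included.

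We should also consider the acid additions. Phosphate buffers poorly at pH 5 and 4, making it easy to overshoot, but we measure the pH at each step. The HCl adds roughly 15 mM chloride to the 100 mM already present, so salt effects should be small, and the internal reference takes care of shifts common to the whole spectrum.

When we overlay the spectra, each responsive residue will therefore show one peak stepping along a straight line from its neutral position towards its acidic one. The three steps will cover about 21%, 52% and 21% of the full separation between states, with the largest between pH 6 and 5. Directions and distances will differ among residues, and those whose environment is unchanged will stay put. We expect no peak doubling and little exchange broadening, and the normalized shifts of all moving peaks will fall on the same sigmoid centred at pH 5.5.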